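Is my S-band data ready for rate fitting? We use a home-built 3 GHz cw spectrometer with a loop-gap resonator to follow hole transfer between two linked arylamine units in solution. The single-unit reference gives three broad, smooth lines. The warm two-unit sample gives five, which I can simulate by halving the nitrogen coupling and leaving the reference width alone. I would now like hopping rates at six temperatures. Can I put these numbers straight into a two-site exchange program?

The unchanged width is the clue. Broad arylamine lines hide proton couplings at any microwave frequency, and fast hopping should narrow their contribution by up to √2. Broadening from finite exchange may be masking that narrowing, so your match establishes neither the fast limit nor a valid nitrogen-only model. Measure the protons by frozen-solution ENDOR and exchange the largest isotropic couplings explicitly. Refit the reference's residual width at each temperature with them included, then fix it and fit only k. This explanation is only lightly tested, so compare rates with and without protons.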